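Deletion mapping is meant to reveal which parts of a protein hold its partner. For 14-3-3 partners, which recognise phosphate-tagged tails, deleting the last residue can seem to destroy binding in cells. But the deletion also impairs tagging, and a shortened tail with the phosphate supplied chemically still binds moderately well. When two processes rely on one component, removing it can inflate the apparent importance of the process being studied.

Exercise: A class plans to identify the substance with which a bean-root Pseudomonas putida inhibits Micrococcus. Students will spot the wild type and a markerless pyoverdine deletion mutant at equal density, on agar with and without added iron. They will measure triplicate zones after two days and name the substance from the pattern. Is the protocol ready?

Solution: The deleted gene corresponds to the deleted residue, pyoverdine to the direct binding contact, and any other product of the pathway to the overlooked tagging. Students would assign the whole zone to pyoverdine even if it contributed almost nothing. The iron plates would repeat the error by repressing the same pathway.

In at least one strain, a separate antimicrobial activity disappears when pyoverdine synthesis does, possibly through shared machinery. The protocol thus tests only whether the pathway is needed, and requires two additions.

First, supply the molecule directly, as with the synthetic tail. Test purified, HPLC-checked pyoverdine at the producer's concentrations on the same lawn and agar, including solvent and iron-saturated controls. Second, measure pyoverdine and activity from glucose minimal and casamino acids cultures to see whether they part company. Accept the identification only if activity follows pyoverdine through purification and natural amounts reproduce the zone.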